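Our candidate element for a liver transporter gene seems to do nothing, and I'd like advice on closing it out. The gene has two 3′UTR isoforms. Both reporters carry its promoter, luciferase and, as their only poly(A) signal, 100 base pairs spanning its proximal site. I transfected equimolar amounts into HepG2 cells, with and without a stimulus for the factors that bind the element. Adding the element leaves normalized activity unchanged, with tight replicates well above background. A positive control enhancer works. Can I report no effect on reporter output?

Luciferase output reflects both how many transcripts are started and what share are successfully cleaved and polyadenylated. That causes trouble when a gene with alternative 3′UTRs is tested in a vector ending in the strong SV40 site. Nearly all transcripts are processed there anyway, so an enhancer that assists cleavage at a weak proximal site can appear silent.

Your reporters end in the gene's own proximal site and use its own promoter. Better cleavage at that site had the opportunity to raise your signal, as did more transcription. The masking problem is absent, and the ordinary negative reading stands.

For each independent experiment, divide normalized activity with the element by activity without it, keeping resting and stimulated cells separate. Average the log ratios, calculate a confidence interval, and convert back to fold changes so that readers can see how large an effect you exclude. Show the positive control alongside. Then state that the element did not detectably increase reporter output in HepG2 cells under either condition. That claim requires no further cloning.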